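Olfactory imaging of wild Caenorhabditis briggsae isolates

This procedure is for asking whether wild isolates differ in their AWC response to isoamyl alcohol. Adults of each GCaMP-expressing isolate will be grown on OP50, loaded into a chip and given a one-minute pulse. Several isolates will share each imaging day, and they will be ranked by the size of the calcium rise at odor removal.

1. Begin with one reference isolate, imaging about ten adults straight from food and ten after a fixed food-free interval in the same session. In C. elegans, feeding can suppress the removal peak, possibly through nutritional state, while starved adults respond. The outcome is not the same in every lab, and needs checking here in C. briggsae.

2. If deprivation helps, try several intervals on unseeded plates and select one that gives consistent responses. An arbitrary wait may be too short.

3. Stagger transfers and log each worm's time off food, including time in the chip. Otherwise, isolates imaged later may look more responsive merely from waiting longer.

4. Image every isolate both fed and starved, interleaving them through the day. C. elegans mutants lacking CMK-1 respond in either state, and an isolate with similarly weak suppression could be mistaken for one with greater odor sensitivity.

5. Keep the two conditions separate in the analysis, since pooling would hide that distinction. Rank isolates at the matched food-free interval, and report their fed responses alongside.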